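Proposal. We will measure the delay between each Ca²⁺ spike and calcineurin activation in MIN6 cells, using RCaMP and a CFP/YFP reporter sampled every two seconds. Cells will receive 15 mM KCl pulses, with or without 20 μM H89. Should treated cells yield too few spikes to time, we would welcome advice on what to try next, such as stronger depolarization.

Review. The fallback assumes that events which go unrecorded did not happen. When an inhibitor weakens a signal, however, the recording may fail well before the biology does, and driving the system harder then changes the process under study.

That risk is real here. RCaMP can be unresponsive under H89 while these cells go on spiking, probably because its affinity is too low for the remaining rises. Raising KCl would discard a usable condition and spoil the match with your controls.

Keep 15 mM, and budget from the outset for sister dishes containing RCaMP and high-affinity YC-Nano50, without the spectrally overlapping calcineurin reporter. Pulse them with and without H89, replenishing it at each washout, and confirm that both indicators track the controls. Use YC-Nano50 to establish whether spikes occur. If they do, align both sets to KCl arrival, and state that the Ca²⁺ timing comes from parallel cells.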